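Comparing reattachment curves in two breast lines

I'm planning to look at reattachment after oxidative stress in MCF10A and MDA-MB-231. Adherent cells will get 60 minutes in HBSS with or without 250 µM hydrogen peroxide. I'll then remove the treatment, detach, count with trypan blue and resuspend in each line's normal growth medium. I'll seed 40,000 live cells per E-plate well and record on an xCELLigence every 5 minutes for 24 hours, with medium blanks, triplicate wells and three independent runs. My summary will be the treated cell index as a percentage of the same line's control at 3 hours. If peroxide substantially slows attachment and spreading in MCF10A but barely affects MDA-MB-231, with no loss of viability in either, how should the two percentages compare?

Cell index measures how much cells impede current across gold electrodes, so it combines the number attached, the area they cover and how closely they adhere. That raises the question of whether a difference on an E-plate would reflect attachment on ordinary culture plastic. To mislead you, peroxide would have to alter impedance substantially without altering attachment or spreading, or impair adhesion only on this surface.

Neither is likely here. Cells attach to both surfaces mainly through adsorbed serum proteins and their own matrix, and treated and control cells meet the same surface in the same medium. The peroxide is removed before seeding, live cell numbers are matched, and 3 hours is too early for proliferation to contribute much. At that stage, the signal is dominated by attachment and spreading, which are the processes you want to measure. Expressing each line against its own control also accounts for their different sizes, media and baseline impedance.

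MCF10A should therefore give a clearly lower percentage than MDA-MB-231. Treated MCF10A cells will cover less electrode area at 3 hours and read well below 100% of their control, while MDA-MB-231 should stay close to 100%. The exact MCF10A value depends on how long the delay is. If those cells recover, their curve will rise later and approach the control over the remaining recording. You can read the 3-hour gap as greater peroxide sensitivity of reattachment and spreading in MCF10A under your conditions.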